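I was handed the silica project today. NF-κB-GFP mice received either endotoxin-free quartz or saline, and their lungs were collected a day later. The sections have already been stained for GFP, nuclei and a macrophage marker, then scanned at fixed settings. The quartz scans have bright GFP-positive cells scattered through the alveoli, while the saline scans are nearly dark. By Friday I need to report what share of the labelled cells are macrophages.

The obvious first move is to count the overlap between GFP and the macrophage marker. Is there any reason I shouldn't?

Sterile particles make me pause, because a gentle stimulus like clean carbon can inflame the lung yet leave every cell unstained, even beside an excellent LPS control. If I were facing that, I would purify the populations and let qPCR of inflammatory and NF-κB target genes decide who responded.

But my particle-treated sections are themselves bright. This exposure evidently produces enough reporter to see, so counting will answer the question.

I'll check the no-primary controls for macrophage autofluorescence, fix one threshold, and have the filenames coded. Then I'll sample fields evenly across each lung, identify cells by their nuclei, and divide the number carrying both labels by the total number carrying GFP. Each mouse contributes one value, and I'll show the spread between animals.

Friday's report will give the macrophage share of reporter-positive cells at this time point. The existing scans are enough, so I can start this afternoon.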